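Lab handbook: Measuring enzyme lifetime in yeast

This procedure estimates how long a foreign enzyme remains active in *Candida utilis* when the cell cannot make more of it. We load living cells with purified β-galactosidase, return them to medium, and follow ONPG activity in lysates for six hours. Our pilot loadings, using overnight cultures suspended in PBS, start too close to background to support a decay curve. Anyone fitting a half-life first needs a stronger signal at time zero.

The usual remedy is digesting the wall, which makes cells fragile without demonstrated gain. The peptide reagent Xfect loads intact cells about equally well, even with this 465 kDa enzyme.

1. Harvest YPD cultures below OD600 1, because growth phase affects uptake.
2. Resuspend intact cells in salt-free 10 mM MES, pH 6.0, because buffer matters most. Together, these changes should roughly double or triple activity.
3. Allow 30 minutes for 4–5 µg enzyme to complex with Xfect, then incubate with cells for an hour.
4. Trypsinize and wash samples before lysis, so that surface enzyme cannot distort the half-life.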